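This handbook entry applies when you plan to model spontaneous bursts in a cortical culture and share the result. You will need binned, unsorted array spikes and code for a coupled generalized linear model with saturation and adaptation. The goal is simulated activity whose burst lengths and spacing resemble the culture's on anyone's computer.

1. Preset the shape r near the per-electrode count separating quiet from bursts. Negative-binomial variance at mean λ is λ + λ²/r, so the extra noise then falls mainly within bursts.
2. Fit with negative-binomial counts, because a Poisson fit bursts very sparsely.
3. Simulate with that same distribution, because its noise cuts bursts short. Poisson draws with unchanged parameters give frequent, prolonged bursts.
4. Export the sampler and r alongside the parameters, so that the next user runs the model you fitted.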